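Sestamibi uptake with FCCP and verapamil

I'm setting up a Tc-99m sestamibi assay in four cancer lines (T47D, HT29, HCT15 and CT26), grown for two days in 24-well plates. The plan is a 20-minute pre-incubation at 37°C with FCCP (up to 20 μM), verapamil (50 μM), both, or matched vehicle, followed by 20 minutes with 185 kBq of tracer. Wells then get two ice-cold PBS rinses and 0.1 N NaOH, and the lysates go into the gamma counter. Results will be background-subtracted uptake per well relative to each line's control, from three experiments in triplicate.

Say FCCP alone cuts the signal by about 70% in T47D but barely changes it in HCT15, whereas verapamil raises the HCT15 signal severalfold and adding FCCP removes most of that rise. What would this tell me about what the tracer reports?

I picture a T47D cell meeting FCCP. Its mitochondria depolarise within minutes and it leans on glycolysis, so when the lipophilic cation arrives, much of the force concentrating it has gone. An HCT15 cell, rich in P-glycoprotein, expels the tracer before much reaches its mitochondria, leaving little for FCCP to remove. With verapamil slowing the pump, tracer can accumulate.

Could the cells simply be dying or washing away? I would need to lose about 70% of the T47D cells to explain that drop. Forty minutes of exposure is generally too short for such loss from an established monolayer, and brief cold rinses should retain both cells and most tracer. Cell loss also cannot explain a severalfold rise with verapamil. The combination could be harsher, but it would have to strip most of the HCT15 cells when FCCP alone leaves their signal intact. I think that unlikely, and a look at the rinsed wells would confirm it.

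I also wonder whether 20 μM FCCP drains ATP or depolarises the plasma membrane. Either could contribute, but pump starvation would raise uptake, and plasma membrane effects would mainly qualify how much of the drop I call mitochondrial. A similar drop at lower FCCP doses would sharpen that attribution.

I would conclude that sestamibi reports potential-dependent, largely mitochondrial accumulation, opposed by verapamil-sensitive efflux, most likely P-glycoprotein. Potential dominates the T47D response, whereas efflux masks it in HCT15. Low uptake alone therefore does not establish low mitochondrial potential.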